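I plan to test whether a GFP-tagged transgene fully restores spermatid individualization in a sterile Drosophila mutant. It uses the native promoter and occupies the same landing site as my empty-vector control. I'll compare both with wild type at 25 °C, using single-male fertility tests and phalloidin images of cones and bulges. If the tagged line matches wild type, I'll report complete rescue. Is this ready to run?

People will ask about effects of the insertion site, but your empty vector at that site covers them.

My concern is that "complete" describes a finished product, while your evidence shows moving machinery and some usable output. Such signs can survive when a more demanding step fails, so they tend to exaggerate recovery. Algae stored in darkness can keep a healthy fluorescence ratio, showing that some photosynthetic equipment remains, while carrying out no measurable electron transport.

Your equipment is the actin cones, which can travel without wrapping spermatids or clearing their cytoplasm. Meanwhile, a fraction of successful cysts can make a male fertile. A partly functional fusion could therefore pass as fully functional.

Fertility, coordinated cones and large bulges can coexist with outright failure in around half of cysts. The evidence is too thin to say how likely that is for your line, so add transmission electron microscopy. Section testes from several rescued and wild-type males at two to four days. Pick mature, central cysts with an electron-dense major mitochondrial derivative. Score individual membranes around all 64 spermatids, and score leftover cytoplasm separately. Report the defective fraction per male, and claim complete rescue only if both scores match wild type within a margin that you set beforehand.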